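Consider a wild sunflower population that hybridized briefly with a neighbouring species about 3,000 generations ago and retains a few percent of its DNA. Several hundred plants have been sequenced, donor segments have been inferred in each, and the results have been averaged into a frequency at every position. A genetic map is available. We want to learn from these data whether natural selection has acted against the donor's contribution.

After t generations, tracts measure about 1/t Morgans. At a local rate of r Morgans per base, that is 1/(tr) bases, or roughly 33 kb here at 1 cM/Mb. Physically shorter tracts contain fewer informative variants and escape detection more often.

Ignoring false positives, the observed frequency is therefore approximately f × d, where f is the true frequency and d is the detection probability. Adding plants makes the average converge on this product, so the error remains.

Two consequences follow. First, d depends on the caller and its posterior threshold, so maps differ. Expect weak agreement across tens to hundreds of kilobases, and good agreement only across several megabases, where local errors partly cancel. Second, d tends to fall as r rises, whereas selection against donor DNA makes f rise with r. The observed correlation can thus be negative even when donor DNA is harmful.

We must therefore vary d and separate the scales.

1. Build maps with several callers, using posterior means and multiple thresholds.
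2. Interpolate them and r at equal spacing, in genetic units for timing questions, and cap outlying rates.
3. Window averages retain all broader variation, so take differences. At every position on each chromosome, compute half the difference between the means of adjacent blocks of 1, 2, 4 or more points, doubling each time. These are maximal overlap Haar wavelet coefficients.
4. For two signals with coefficients a and b, the scale's variances are mean(a²) and mean(b²), and ρ = mean(ab)/√[mean(a²)mean(b²)]. Weight eligible chromosomes by length and jackknife across them.
5. Calculate ρ between maps to locate the reproducible scales.
6. Calculate ρ against recombination. Because covariances add across scales, the overall correlation is Σρ√(pq) plus among-chromosome and leftover scaling terms, where p and q are each scale's variance shares.

Drift has no systematic relation to r, so a ρ that is stable across callers and thresholds gives ρ² as an approximate minimum for the variance fraction due to selection. Gene density and shared caller bias still need consideration. This argument neither proves a negative value spurious nor fixes a cutoff, which step 5 must supply.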